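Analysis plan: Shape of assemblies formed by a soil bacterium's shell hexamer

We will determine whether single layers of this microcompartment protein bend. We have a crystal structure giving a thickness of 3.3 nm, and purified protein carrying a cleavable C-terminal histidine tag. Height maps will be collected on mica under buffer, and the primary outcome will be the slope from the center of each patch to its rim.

The conventional preparation would remove the tag and, if adsorption failed, add magnesium and more protein. That could erase our outcome, because direct adhesion appears to flatten sheets. We will therefore retain the tag and linker as a flexible tether.

We will deposit 50–100 ng in MES at pH 6.5 without divalent cations and rescan for up to an hour. If the mica stays empty, we will lower the pH to 6.0.

Each frame will be leveled on bare mica and analyzed separately, because patches remodel. A layer standing roughly a nanometer above its structural thickness will be considered consistent with tethering. From cross-sections, we will calculate slope as arctan(rim rise / horizontal distance). Relief well below 3.3 nm will count against stacking, and bending in isolated islands will count against crowding.

Support for this approach comes from one protein family, so we will check whether curvature survives a different linker and whether an identically tagged relative stays flat. Our protein may be flat even when tethered, and any curvature will not establish its shape in cells.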